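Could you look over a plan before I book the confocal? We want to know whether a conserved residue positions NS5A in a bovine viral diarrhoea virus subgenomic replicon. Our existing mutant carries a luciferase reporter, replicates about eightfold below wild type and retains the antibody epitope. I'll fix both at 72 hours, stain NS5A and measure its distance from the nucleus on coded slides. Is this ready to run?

Your two samples differ in how active the whole system is, as well as in the residue you care about. Whenever a change slows a process, the structures built by that process may look different simply because they are fewer or less mature.

Here, replication supplies the RNA from which NS5A is made. A weak replicon might show little peripheral signal whatever its mutation, and you would credit the residue with a positioning job it doesn't have. For your virus that is only a suspicion. The experience comes from hepatitis C, where labs' results are mixed, so test it in your own cells.

Expressing the polyprotein from a plasmid won't settle it alone. Some hepatitis C NS5A mutants cluster under T7-driven expression yet look normal in replicons, so either plasmid outcome needs checking during replication.

Before booking, add preferably two mutants that are also about eightfold down, with changes in a functionally separate region. Confirm the match at 72 hours by dividing luciferase by its four-hour value and expressing that relative to wild type. Check that viral protein falls similarly too. Then image them alongside wild type, your mutant and a polymerase-dead background control. If the matched mutants share the shift, specificity is unproven. If they resemble wild type while yours differs, low replication alone doesn't explain it.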